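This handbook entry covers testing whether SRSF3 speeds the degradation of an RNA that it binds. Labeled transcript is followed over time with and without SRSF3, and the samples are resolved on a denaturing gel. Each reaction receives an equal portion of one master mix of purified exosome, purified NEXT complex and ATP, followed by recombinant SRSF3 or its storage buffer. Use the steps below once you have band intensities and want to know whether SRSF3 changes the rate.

The usual analysis credits SRSF3 with any difference between the two conditions, which can mislead after a HeLa knockdown because those cells also lose the NEXT subunits RBM7, ZCCHC8 and MTR4. Here every tube gets its decay machinery from one purified mix. Omitting SRSF3 cannot lower the amount supplied, so the usual analysis stands.

1. Subtract background and divide each full-length band by its value at time zero. This corrects for differences in starting RNA.

2. Plot the natural logarithm of that fraction against time, and fit the linear range. The negative of the slope is the rate constant, which is more reliable than a single endpoint.

3. Divide the rate with SRSF3 by the rate with buffer for each independent run. Pairing within runs allows for variation in enzyme activity.

4. Inspect the routine control containing only SRSF3 and RNA, because a contaminating nuclease would mimic stimulation.

5. Report a reproducible increase as stimulation by SRSF3 in this defined system. Its contribution in living cells is a separate question.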